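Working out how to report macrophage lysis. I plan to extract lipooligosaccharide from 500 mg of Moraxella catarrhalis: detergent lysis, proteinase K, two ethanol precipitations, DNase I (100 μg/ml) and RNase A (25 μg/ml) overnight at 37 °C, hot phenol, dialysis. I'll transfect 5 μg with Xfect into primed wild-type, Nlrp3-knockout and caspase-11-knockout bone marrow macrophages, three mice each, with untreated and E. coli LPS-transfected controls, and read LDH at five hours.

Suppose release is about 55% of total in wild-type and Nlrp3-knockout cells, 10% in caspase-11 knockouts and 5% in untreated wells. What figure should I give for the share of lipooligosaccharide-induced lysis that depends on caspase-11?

I'll start with what the subtraction assumes. Wild-type release is 50 points above untreated, and caspase-11-knockout release is 5 points above, so the knockout removes 45 of 50 points. But treated wells differ from untreated ones by more than lipooligosaccharide: they also receive Xfect and anything that survived purification.

Could leftover bacterial DNA matter? Xfect would deliver it to the cytosol, where AIM2 could trigger lysis without NLRP3, so the Nlrp3 knockout doesn't exclude it. However, AIM2 acts through ASC and caspase-1, which remain available in a caspase-11 single knockout. If DNA caused much of the killing, those cells would still lyse substantially. They reach only 10%, so DNA acting this way accounts for about 5 points at most, consistent with the overnight DNase treatment.

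Xfect toxicity doesn't cancel against untreated wells either, but it has to fit within those same 5 points. If reagent and contaminants explained all of them, the share of true lipooligosaccharide-induced lysis requiring caspase-11 would rise from 90% to 100%. An Xfect-only well would help assign that remainder without changing the main conclusion.

I'm also assuming that the genotypes are on comparable scales. Expressing each against its own total-lysis wells handles differences in cell number and LDH content, and untreated release of about 5% gives me no reason to suspect different baselines.

I'll report that about 90% of the lysis above untreated background depends on caspase-11 at five hours, calculated as (55 − 10)/(55 − 5), with no detectable requirement for NLRP3. I won't claim that the small remainder represents a separate response to lipooligosaccharide.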